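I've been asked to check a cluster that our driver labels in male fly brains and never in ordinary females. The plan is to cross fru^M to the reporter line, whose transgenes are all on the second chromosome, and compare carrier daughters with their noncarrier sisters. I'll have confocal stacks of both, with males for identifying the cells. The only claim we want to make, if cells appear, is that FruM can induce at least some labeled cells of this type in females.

Most people would do the single cross and score the fru^M/+ daughters. Is there any reason I shouldn't?

That genotype causes trouble when it is taken as fully transformed. Among Tk-GAL4 neurons it yields only part of the male labeled set, whereas fru^M over the fru^4-40 deficiency yields all of it. The cause is unknown, as is whether other clusters do the same. If we were asking whether FruM supplies the whole male number, I would need to compare both female genotypes with males.

But our claim is only “at least some.” If carriers show the cells and their sisters don't, incomplete transformation cannot take that result away. I just won't present the count as the most FruM can do, or read an empty brain as proof that it does nothing.

The tools add no complication either. With every transgene on the second chromosome, none is an insertion at fru.

I'll set up the cross as proposed, stain the sisters together, and identify the cells by position and projections.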